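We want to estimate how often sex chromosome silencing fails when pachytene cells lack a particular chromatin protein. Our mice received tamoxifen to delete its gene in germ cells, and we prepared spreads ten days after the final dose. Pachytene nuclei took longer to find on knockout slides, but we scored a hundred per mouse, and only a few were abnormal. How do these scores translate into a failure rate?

Let each tubule contain D deficient and E protein-positive pachytene cells. If deficient cells fail with probability p and background failure is negligible, spreads show p × D/(D + E).

Protein decay needs no division, so D can rise within days. Death without replacement then drives D toward zero, making observed failure rare even when p is large.

Therefore, stain sections on days 0, 2, 4, 6 and 8 after dosing. Choose the earliest day when D clearly exceeds E and D + E remains near control counts. Estimate p among protein-negative cells collected then.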